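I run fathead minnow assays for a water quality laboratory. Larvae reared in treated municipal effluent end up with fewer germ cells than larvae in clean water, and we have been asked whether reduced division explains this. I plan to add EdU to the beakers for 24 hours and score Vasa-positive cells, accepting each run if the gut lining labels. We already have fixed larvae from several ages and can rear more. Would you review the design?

A dividing cell appears in EdU data only if it incorporates enough analog, and cell types in one animal can differ in this respect. Your gut criterion could therefore pass a run that missed the germline entirely. Multiplying germ cells can go wholly unlabeled in larval zebrafish, possibly through poor incorporation. Reports are inconsistent, and minnows may differ, so pilot EdU in clean-water larvae whose germ cell numbers are demonstrably increasing. Blank germ cells there mean that the assay has failed.

Build your main comparison on the endogenous mitotic marker phospho-histone H3 (pHH3), adapting the zebrafish protocol:

1. Verify both antibodies on spare unexposed minnows. Optimize digestion, primary antibody and tyramide time against a no-primary control, and lock those settings.
2. Match stages across treatments, since delayed development could mimic reduced division.
3. Fix overnight at 4°C in 4% paraformaldehyde, followed by at least 16 hours in −20°C methanol.
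4. After rehydration, bleach pigmented specimens for 10–15 minutes in 3% H2O2 plus 0.5% KOH. Permeabilize all specimens with proteinase K.
5. Block for an hour using 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO in PBS.
6. Incubate at 4°C overnight with rabbit anti-Vasa and mouse anti-pHH3.
7. Amplify pHH3 using an HRP-conjugated secondary and fluorescent tyramide. Add a fluorescent secondary at 1:500 for Vasa, and counterstain with DAPI.
8. Scan complete gonads at a spacing of 5 µm or less, avoiding double counts.
9. Call a germ cell positive when pHH3 fills its nucleus, even without an obvious mitotic figure. Together with amplification, this rule keeps positives from being too scarce to compare.
10. Express each gonad as 100 × positive germ cells / all germ cells.

This is a relative index that might include G2, so do not report divisions per day or set it against gut EdU percentages. Add TUNEL and germ cell counts every two days. A lower index followed by lagging counts, without extra death, would support reduced division.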